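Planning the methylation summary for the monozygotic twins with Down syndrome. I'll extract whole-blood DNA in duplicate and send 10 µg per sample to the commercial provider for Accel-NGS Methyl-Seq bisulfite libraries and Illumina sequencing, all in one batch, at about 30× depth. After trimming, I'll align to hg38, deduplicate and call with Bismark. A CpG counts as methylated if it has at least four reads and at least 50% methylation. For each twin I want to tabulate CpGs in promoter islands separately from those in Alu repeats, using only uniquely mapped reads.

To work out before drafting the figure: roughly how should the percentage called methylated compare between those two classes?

Bisulfite deaminates unmethylated cytosine to uracil, which is sequenced as thymine, while methylated cytosine stays as cytosine. Bismark counts the two outcomes at each CpG, and my threshold turns that fraction into a yes or no. In blood, most promoter islands are kept nearly free of methylation, whether or not the gene is expressed. Alu elements are also CpG-rich, but they are heavily methylated, typically at roughly 80–90% or more per site.

Any cytosine that escapes conversion reads as methylated, so could poor conversion push the islands up? Routine conversion is around 99% or better, leaving about 0.3 false methylated reads at a site covered 30 times. A false call there needs 15. Even at the four-read minimum it needs two, which at 1% independent failure happens at roughly 6 sites in 10,000. Conversion would have to fail grossly to alter the comparison, and that would be obvious from the non-CpG methylation in the standard Bismark report, which should be near zero in blood. This is too small to affect the figure.

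The Alu percentage should therefore be far higher. As rough estimates, I expect 90–98% of covered Alu CpGs to be called methylated, against about 5–10% of promoter-island CpGs, depending on how widely I define promoters. The methylated island minority will include imprinted loci, some germline genes and, if the twins are female, part of the inactive X. Unique mapping drops some young Alu copies, so the denominator for each class will be its CpGs with at least four uniquely mapped reads.

Both twins should show nearly the same pattern, and trisomy 21 causes shifts far smaller than this gap. I'll draft paired bars for each twin on a 0–100% axis, with islands near the bottom and Alus near the top.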